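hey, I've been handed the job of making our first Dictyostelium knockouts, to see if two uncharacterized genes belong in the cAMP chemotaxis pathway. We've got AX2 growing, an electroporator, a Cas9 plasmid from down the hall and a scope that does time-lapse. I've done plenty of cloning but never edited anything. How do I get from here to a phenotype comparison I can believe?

Make two independent knockouts per gene, using different guides, and compare them with AX2 taken through the same procedure.

- Check that the plasmid is Dictyostelium-specific, such as pTM1285. Target early coding sequence shared by all transcripts, ideally a conserved domain.
- Electroporate about 10 µg into cold cells in H50, select with 10 µg/ml G418 for one to three days, then clone on Klebsiella lawns.
- Sequence for frameshifts (the cells are haploid) and freeze clones immediately.
- Compare aggregation on non-nutrient agar, including a known mutant such as carA-null.
- Pulse starved cells with 50 to 100 nM cAMP every six minutes for five hours, then film gradient chemotaxis, scoring speed and directionality on three separate days.

Check cAR1 expression, because delayed development mimics defective chemotaxis, and confirm any phenotype by re-expressing the gene. Frameshifts can leave working protein, so if a mutant is mild or normal, verify protein loss or delete the coding region before dismissing the gene or assuming redundancy.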